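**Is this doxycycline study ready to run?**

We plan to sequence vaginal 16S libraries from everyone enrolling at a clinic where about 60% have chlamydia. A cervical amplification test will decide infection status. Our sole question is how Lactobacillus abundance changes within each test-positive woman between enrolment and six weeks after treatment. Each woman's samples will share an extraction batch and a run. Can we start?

**Best answer**

Batch effects are the standard objection to before-and-after designs, but processing each pair together covers that.

I paused longer over letting one swab decide status where infection is so common. Even occasional misses then make up an appreciable share of the negatives. Some of your test-negative women may well have chlamydial reads that reflect real infection, and as controls they would blur a comparison.

To do that harm, though, they have to enter the analysis. Yours contains only test-positive women, each serving as her own baseline. Relabelling every negative in the cohort wouldn't move a single paired difference.

Go ahead with the clinical labels, analyse the pairs, and report the change as applying to women diagnosed by that test.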